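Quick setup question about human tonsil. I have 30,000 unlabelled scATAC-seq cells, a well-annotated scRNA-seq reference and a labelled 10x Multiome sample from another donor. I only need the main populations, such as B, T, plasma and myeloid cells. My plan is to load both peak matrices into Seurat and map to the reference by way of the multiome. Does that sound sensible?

Top answer: Keep the multiome bridge, but start from gene activity. Peaks are mostly zeros in each cell, and collapsing them by gene can lower labelling error, apparently because reduced noise matters more than the lost enhancers. Count fragments in gene bodies plus 2 kb upstream, treating both datasets alike, including normalization. Build the bridge's ATAC reduction on those counts and project your query into it. This has limited evidence behind it, so compare both inputs on held-out multiome cells, averaging the error rates across types.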